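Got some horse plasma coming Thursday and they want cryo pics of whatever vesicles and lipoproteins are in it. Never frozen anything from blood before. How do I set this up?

I'd run it through a size exclusion column and freeze several fractions, because neat plasma has enough protein to hide nearly everything. Practise with buffer before Thursday.

1. Ask for 2 to 5 mL of fresh EDTA or citrate plasma, separated promptly and unfrozen.
2. Spin twice at 2,500 g for 15 minutes at room temperature to remove platelets, staying clear of the pellet.
3. Load 0.5 mL on a qEVoriginal 35 nm or 10 mL Sepharose CL-4B column in filtered PBS, collecting 0.5 mL fractions through the protein peak. Vesicles and VLDL come first, then LDL, then HDL overlapping albumin.
4. Concentrate the early pool to about 50 µL on a 100 kDa filter. Try later pools neat and diluted tenfold. Keep them at 4 °C and freeze grids within a day or two.
5. Apply 3 µL to glow-discharged lacey or Quantifoil grids at 4 °C and near 100% humidity, blot for 3 to 5 seconds and plunge into liquid ethane.
6. Image at about 2 Å per pixel and 3 µm underfocus.

Vesicles show a bilayer rim, while lipoproteins look filled. Horses carry mostly HDL, only about 10 nm across, so expect larger particles to be sparse, and apply sample two or three times if needed. Without a column, plasma diluted 1:20 and 1:50 gives a rough first look. Washing plasma on the 100 kDa filter alone may show the larger particles, but will probably leave enough protein to obscure LDL and HDL.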